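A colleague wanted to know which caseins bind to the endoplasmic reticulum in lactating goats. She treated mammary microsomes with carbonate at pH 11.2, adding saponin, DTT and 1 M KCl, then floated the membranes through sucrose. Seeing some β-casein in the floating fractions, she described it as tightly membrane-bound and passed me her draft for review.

Her conclusion is premature. Even with those additives, carbonate can leave luminal protein in casein-filled organelles, and this residue floats with the membranes. She should extract fresh microsomes for 30 minutes at 4°C with 0.1% saponin in a buffer that dissociates casein micelles: 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT and 0.3% Tween 20. She can then pellet, wash and float them. The evidence is qualitative and from rat, so she must confirm that soluble protein disulfide isomerase leaves her goat membranes while calnexin floats.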